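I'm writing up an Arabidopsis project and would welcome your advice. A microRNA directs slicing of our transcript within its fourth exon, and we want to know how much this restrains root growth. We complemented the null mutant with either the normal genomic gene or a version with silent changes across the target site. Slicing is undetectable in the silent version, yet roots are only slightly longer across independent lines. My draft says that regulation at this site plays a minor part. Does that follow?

Calling the site minor now could understate its importance. Silent changes that stop slicing can also form a 3′ splice site, and your genomic construct provides upstream donors. If the newly spliced RNA is degraded, you have exchanged one loss of message for another.

First compare the two sequences for a gained pyrimidine-adenine-guanine motif downstream of a pyrimidine-rich stretch. Then make lines lacking a few codons within the target site, keeping the frame, and establish that slicing stops and the protein works. Amplify cDNA from before the upstream donor to past the edit and native acceptors, and sequence any extra products.

If the deletion gives longer roots, mutate that donor in all three constructs. Splicing is implicated if the silent version now matches the deletion while the donor change alone has little effect. Interpret this carefully, because retaining the intron may itself spoil expression.

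Report root growth from an allele free of new junctions. The precedent is a single yeast gene, so your plants may be unaffected. If the alleles agree and splicing is normal, your conclusion stands.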